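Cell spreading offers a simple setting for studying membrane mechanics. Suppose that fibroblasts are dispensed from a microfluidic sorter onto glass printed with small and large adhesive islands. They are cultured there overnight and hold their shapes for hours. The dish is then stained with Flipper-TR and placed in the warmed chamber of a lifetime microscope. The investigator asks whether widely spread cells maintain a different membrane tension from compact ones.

The usual approach is live imaging, whose weakness is that a brief response may fade before cells reach the objective. In that event, staining first and fixing with paraformaldehyde during the response can preserve a lifetime difference. These fibroblasts, however, hold the state of interest for hours, so ordinary live imaging is appropriate. Record both island sizes with identical settings, fit each membrane decay with two exponentials, and compare the lifetime carrying most photons. A higher value is consistent with greater tension, although lipid composition can also contribute.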